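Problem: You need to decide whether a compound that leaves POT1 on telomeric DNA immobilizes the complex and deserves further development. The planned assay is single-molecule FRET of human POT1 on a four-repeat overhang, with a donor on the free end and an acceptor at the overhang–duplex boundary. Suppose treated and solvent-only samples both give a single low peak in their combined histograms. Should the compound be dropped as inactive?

Compare the samples molecule by molecule, with the acceptor moved 4.5 base pairs into the duplex. For human POT1 on four repeats, this roughly doubles the largest upward swings, making their loss easier to see. The pooled peak looks static even when most molecules move, so matching histograms cannot rule the compound out.

Wash out free protein, maintain the compound, and read a few hundred traces per condition at 100 ms per frame. Count opposing donor and acceptor changes, measuring from each condition's bound baseline. Confirm that POT1 stays on: its signal should differ from bare DNA and survive 30 minutes with ten-fold excess competitor DNA, and fluctuations should be independent of POT1 concentration over 1–50 nM.

*Can I count on the new position, and what if everything is still flat?*

It reliably enlarges this complex's swings, but whether it can reveal motion that a junction label misses altogether is unsettled. Going deeper is no fix, since 7.5 base pairs gives no wider range than the junction. If solvent controls are flat too, report no motion detected with these labels at 100 ms and leave the compound unscored. If controls swing and treated complexes stay bound but quiet, advance it.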